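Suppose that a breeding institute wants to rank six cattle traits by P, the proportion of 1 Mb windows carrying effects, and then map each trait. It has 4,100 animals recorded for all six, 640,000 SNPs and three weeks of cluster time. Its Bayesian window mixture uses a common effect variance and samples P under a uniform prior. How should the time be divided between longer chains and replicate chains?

Before dividing the time, notice that the ranking rests on a measure of model size, learned from far fewer observations than predictors. In that position a model may keep nearly every group it is offered, probably because each has enough members to mimic part of the error. More computation only describes the inflated answer more precisely.

With about 250 SNPs in each window, all six estimates could crowd towards one. Replicate chains could agree, and the institute would declare the traits similarly diffuse whatever their real differences. Changing to window-specific variances would largely rank the starting values.

The schedule therefore needs two stages, with P estimated on a thinned panel and fixed for mapping. Begin with about 50,000 evenly spaced SNPs and a common variance. Run two chains per trait, from 0.04 and 0.4, with SNP inclusion probability min(1, 10/m) in an included window of m SNPs. Alongside these twelve chains, analyse traits of known P simulated on the same genotypes, because recovery is untested for real traits and major genes. Rank only estimates that forget their starts and stay well below one.

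Spend the remaining time on three full-density runs per trait, using min(1, 2/m) and recalculated variance priors, with P fixed at the pilot's posterior mean and at each credible limit.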